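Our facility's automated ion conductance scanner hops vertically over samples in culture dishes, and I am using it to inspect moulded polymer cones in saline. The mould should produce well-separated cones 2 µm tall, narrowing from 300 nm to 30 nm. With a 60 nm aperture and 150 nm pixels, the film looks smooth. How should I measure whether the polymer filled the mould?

Most people would first shrink the pixels. That may catch an occasional apex, but it cannot make the sides obstruct more current. Yours stand arctan[(300 − 30)/4000] = 3.9° from vertical, so the pipette can pass alongside them and reach its setpoint only near the film. Perfect cones can thus look absent.

Use a mount that angles both pipette and hopping direction toward the sides, say 45° above the film. Set hops above 2 µm/sin 45°, roughly 2.8 µm, with some margin. Expect blind zones of 2 µm/tan 45° = 2 µm, and turn the dish to fill them in. Remove the slope from the stepped profiles, then calculate height as w sin 45° + u cos 45°, with w directed back along the pipette and u perpendicular and upward.

Noise might roughly double, so measure it on a grid at that angle. Because experience with this effect is slim, validate your settings on known cones, checking shape, spacing and scan damage by electron microscopy, before blaming the moulding.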